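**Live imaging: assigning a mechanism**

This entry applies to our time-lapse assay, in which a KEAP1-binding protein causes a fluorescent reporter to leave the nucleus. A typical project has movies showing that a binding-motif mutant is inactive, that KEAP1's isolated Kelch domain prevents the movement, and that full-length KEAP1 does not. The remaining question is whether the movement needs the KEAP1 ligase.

1. Record only motif dependence initially. Mutation and the Kelch domain deny partners the same site, and full-length KEAP1 may cover it less.
2. Make KEAP1 knockout and add-back lines, because movement surviving knockdown could reflect residual ligase.
3. Image wild type, mutant and empty vector in each line and its parent. Divide by the vector value to correct baseline shifts.
4. Accept ligase dependence if knockout erases wild type's advantage and add-back returns it, since that difference measures the motif's contribution.
5. Check each cell type yourself, because the precedent involves another ligase and is disputed.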